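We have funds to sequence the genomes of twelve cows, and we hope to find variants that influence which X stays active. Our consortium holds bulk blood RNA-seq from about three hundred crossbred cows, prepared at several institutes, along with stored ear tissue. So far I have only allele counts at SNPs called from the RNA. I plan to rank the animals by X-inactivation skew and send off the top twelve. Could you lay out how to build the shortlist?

Decide which cows are eligible before you rank them. Some RNA-seq samples have unequal allele counts on autosomes as well as the X, and picking the highest X values will tend to collect them. You could spend much of your budget on cows with ordinary inactivation. Chimerism, pooling or contamination might be responsible, but this is unproven. Narrow intervals, agreement among X-linked genes and removal of reference bias offer no protection.

Begin by correcting mapping bias. Keep sites with at least ten reads supporting each allele and an across-cow mean reference fraction of 0.40–0.60, taking just the deepest in each gene.

Next, mask pseudoautosomal and escape regions. Among cows provisionally scoring at least 0.70, these show up as megabase windows averaging less than roughly 0.65. Relax both cutoffs downward if such cows are scarce.

For every cow with at least ten remaining SNPs, turn each reference fraction r into x = max(r, 1 − r). Maximize the likelihood of Normal(x; μ, σ) + Normal(x; 1 − μ, σ), allowing μ from 0.5 to 1.

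Now comes the step that protects your budget. Find the two autosomes in your assembly whose lengths are nearest the X's, and repeat the calling, filtering and fitting with nothing altered. **A cow is ineligible if either one scores 0.60 or more.** This is an empirical boundary, so make sure that your typical autosomes score 0.50–0.60. Draw pairwise plots of the three estimates. Cows high on all three have a global imbalance, while those high on one autosome may have other allelic effects that also touch the X.

Finally, rank the eligible cows by their X estimate, which you can now treat as an approximate cell fraction without parental assignment. Do not fill spare places with values under 0.60, which barely differ from balance. X-specific artifacts can still slip through, and the most completely skewed cows may be absent because their RNA looks homozygous. Finding those requires DNA genotypes.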